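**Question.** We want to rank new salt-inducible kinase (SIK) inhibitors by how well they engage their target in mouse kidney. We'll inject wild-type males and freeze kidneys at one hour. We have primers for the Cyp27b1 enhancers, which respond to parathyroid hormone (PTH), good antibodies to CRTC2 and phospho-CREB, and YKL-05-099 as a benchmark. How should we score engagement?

**Best answer.** You're judging action on one target from a response that the rest of the animal can also drive. Any compound that stirs up a second input will get credit for both. Neuroscientists meet this when T-type calcium channel blockers also shrink the voltage spike that opens other channels, probably inflating the T-type share of calcium entry.

Your second input is PTH. Your benchmark can raise it, along with enhancer phospho-CREB, whereas the unrelated SK-124 can recruit CRTC2 and raise neither. Ranking by the biggest response could therefore reward hormone release and discard your cleanest compound.

Score CRTC2 relative to vehicle, and use phospho-CREB as a warning of probable upstream signalling. Since PTH recruits CRTC2 too, you must establish whether each inhibitor raises the hormone. Published results are inconsistent, so measure it yourself, with the suppressor FGF23, from 30 minutes to 24 hours, including one and three hours. Add SK-124 as a second benchmark. Rank the compounds that leave PTH flat, and retest the others under PTH receptor blockade before placing them.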